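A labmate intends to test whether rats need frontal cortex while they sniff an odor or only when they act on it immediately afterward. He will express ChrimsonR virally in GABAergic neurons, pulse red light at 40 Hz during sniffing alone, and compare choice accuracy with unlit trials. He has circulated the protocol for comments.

Choose the rate from recordings first. In mouse secondary motor cortex, this approach silences nearby neurons completely at 10 Hz (2 ms, 2 mW), and faster trains leave inhibition after the light stops. Similar carryover here could make an action deficit look like an odor deficit.

Those settings are not established for rats. Make optrode recordings in awake rats with matching expression, interleaving unlit trials with sniff-length trains at 5, 10, 20 and 40 Hz, about 20 each. Exclude light-excited cells, then take the lowest rate giving full suppression and prompt recovery.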